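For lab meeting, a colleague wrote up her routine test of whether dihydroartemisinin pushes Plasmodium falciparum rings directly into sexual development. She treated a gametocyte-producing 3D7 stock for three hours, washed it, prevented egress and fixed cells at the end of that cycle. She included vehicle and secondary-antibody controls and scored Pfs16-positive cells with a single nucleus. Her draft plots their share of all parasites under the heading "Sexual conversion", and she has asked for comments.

Repeat the experiment with recognisable day-4 gametocytes as the endpoint, and relabel the present plot "Pfs16 positivity". After rings meet dihydroartemisinin, more of them can stain within that cycle even though no extra gametocytes are detected later. This can make a null effect look like induction.

Her controls cannot settle the matter. The antibody may be correctly detecting protein that the drug induced without sexual development, and vehicle cultures would not share that response. An arrested asexual parasite can also pass her single-nucleus rule.

For the repeat, she should choose a dose that spares most parasites, verifying survival in a parallel culture with no multiplication block. Rates become unreliable when killing is extensive. Taking treatment as day 0, she should wash out the drug and maintain both arms in N-acetylglucosamine. On day 1, before any schizonts burst, each arm needs its own total parasitaemia count.

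The decisive measurement comes on day 4, around 96 hours after invasion. She should count gametocytes per red cell by Giemsa, admitting clear D-shaped or elongated forms and rejecting ambiguous round ones. Then:

Conversion (%) = 100 × gametocytaemia on day 4 / parasitaemia on day 1.

She should show gametocytaemia as well, since parasite loss can raise the quotient by shrinking its denominator. A later smear of both arms will check for drug-induced delay. An early reporter such as gexp02, if she has access to one, helps distinguish conversion from subsequent death.

She can retain the 48-hour stain, using ML10-treated aliquots from those same cultures, and plot the treated-to-control ratio for each readout separately. This comparison is worth making because the discrepancy rests on little evidence and its cause is unsettled. If morphology or an independent reporter confirms a rise, she can claim increased conversion. If Pfs16 rises alone, she should report increased marker positivity without demonstrated conversion. A null result would apply only to rings within the treated cycle.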